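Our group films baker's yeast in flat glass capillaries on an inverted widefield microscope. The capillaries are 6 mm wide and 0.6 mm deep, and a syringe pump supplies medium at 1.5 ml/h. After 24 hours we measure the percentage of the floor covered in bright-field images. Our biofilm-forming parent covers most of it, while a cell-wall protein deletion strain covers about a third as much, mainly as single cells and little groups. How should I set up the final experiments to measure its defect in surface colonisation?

End each run by pushing medium through every capillary at the same raised flow rate, and measure coverage after that. Yeast sink readily, and your feed produces only about 1 mPa at the wall. A cell resting on glass looks just like one anchored to it, so a strain that barely adheres can still show substantial coverage.

There is no agreed strength for this flush. Take a spare parent capillary and increase the flow a step at a time while watching. Choose a rate and duration that remove drifting cells and leave coverage stable, without peeling off established patches. Use complete medium at growth temperature, and write down the ml/h and minutes.

Photograph fixed stage positions before and after, then restore the feed rate and add a viability stain such as propidium iodide. Compare the strains by the area of retained, viable cells. Groups that vanish should be reported as loosely associated, and their initial coverage is worth keeping if weak adhesion interests you.

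Finally, verify that the parent layer stayed intact, that the deletion strain grows in suspension, and that restoring the gene restores coverage that withstands the flush.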